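Dear student,

It would be easy to call a peptide useless because it leaves sodium currents unchanged in resting sensory neurons. Yet this peptide, which separates a channel from its tether, reduces the current in sensitized neurons. Probably the tether matters most when extra channels reach the surface. Recording more quiet cells would hardly help, because a component's importance can depend on how hard the system is driven.

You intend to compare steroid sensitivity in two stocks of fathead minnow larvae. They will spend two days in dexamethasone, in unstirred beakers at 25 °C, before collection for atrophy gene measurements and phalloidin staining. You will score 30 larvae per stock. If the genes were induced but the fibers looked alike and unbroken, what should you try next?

Before adding drug or larvae, ask what those muscles have had to withstand. Minnows in still water may be like the quiet neurons, with fiber attachments that are weakened but never taxed. You would underestimate the harm and might wrongly declare the stocks equally resistant.

This happens in zebrafish, where dexamethasone-treated larvae can stain normally despite active atrophy genes, probably because they are too sedentary to tear their fibers. Swimming for an hour at 39 °C just before fixation makes the damage countable. Minnows may differ, and they would not tolerate that much heat, so borrow the timing and find your own stimulus. Try modest warming or a gentle flow during the last hour, with the larvae awake, and fix promptly afterwards. Include vehicle and unchallenged groups. If my suspicion is right, detachment should appear mainly where drug and exercise coincide, and you can then compare the stocks at matched swimming effort.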